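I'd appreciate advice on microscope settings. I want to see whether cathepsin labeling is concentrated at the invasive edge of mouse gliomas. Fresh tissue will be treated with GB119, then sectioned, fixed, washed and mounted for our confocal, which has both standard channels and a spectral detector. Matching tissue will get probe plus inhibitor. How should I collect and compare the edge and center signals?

Your ordinary Cy5 settings will do. Separate references for intact and activated GB119 are worth recording when unwashed tissue holds both forms, since their spectra differ on the slim evidence of one unquantified tumor example. Your sections will be fixed and washed, which removes the free probe.

Hold laser power and gain constant, avoid saturation and subtract the background from untreated sections. Check that the inhibitor reduces labeling, then compare mean edge and center intensities in the single Cy5 channel.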